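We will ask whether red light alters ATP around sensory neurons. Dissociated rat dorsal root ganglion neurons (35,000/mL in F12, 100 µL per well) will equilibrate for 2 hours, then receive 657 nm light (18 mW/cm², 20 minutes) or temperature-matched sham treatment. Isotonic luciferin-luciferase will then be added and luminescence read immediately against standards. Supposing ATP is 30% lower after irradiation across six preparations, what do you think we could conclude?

You could conclude that red light lowers extracellular ATP in these ganglion cultures by about 30%, provided the decrease is consistent across the six preparations. Luciferase does not enter intact cells, and an isotonic reagent avoids osmotic release, so the signal reports ATP in the medium. Adding reagent can release some ATP mechanically, but both groups receive the same handling, so that would not by itself create the difference. The sham accounts for temperature, and the assay reagents are added after irradiation, so the light cannot bleach them. Report the paired irradiated-to-sham ratio with its confidence interval. The decrease could reflect reduced release or faster breakdown, which an ectonucleotidase inhibitor would help distinguish.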